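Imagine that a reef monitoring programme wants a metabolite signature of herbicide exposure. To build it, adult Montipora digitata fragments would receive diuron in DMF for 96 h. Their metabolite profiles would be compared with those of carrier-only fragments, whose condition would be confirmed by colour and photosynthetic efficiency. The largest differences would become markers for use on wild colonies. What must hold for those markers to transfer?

Write a metabolite's level in plain seawater as B. Let H be the change due to herbicide, S the change due to solvent, and I any extra change when both are present.

1. Treated fragments give B + H + S + I, and carrier controls give B + S. The laboratory difference is therefore H + I.

2. Wild colonies receive no carrier, so the programme needs H. Subtraction delivers it only if I is negligible, which is usually assumed because the controls look well.

3. Looking well does not show indifference to DMF. Within 96 h, it causes mesenterial filament ejection in this species, though how widely beyond one clone is uncertain. The response grows with dose and probably starts beneath the standard 100 µL/L cap. Bleaching, photosynthetic efficiency, tissue loss and mortality register no detectable effect at 15 times the cap.

4. This does not establish that S or I is large for any metabolite. It does mean that the planned health checks cannot justify dismissing them.

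5. Without solvent, both terms vanish. Stir diuron at 50 mg/L in seawater for 48 h or longer at 26.5 ± 1.5 °C, leave it to settle for at least 1 h, and dilute from the middle 80%. Replace solutions at 48 h.

6. H depends on the concentration actually present, so measure it in newly made and used water.

7. Were DMF unavoidable, a low, equal dose would keep S comparable among treatments, and a seawater group would supply B. Six fragments per group should then be inspected for ejection by stereomicroscope at 96 h, before extraction. That can expose a reacting control, although it does not measure I.

Diuron can be dosed without a carrier, so the programme should build its signature from solvent-free exposures compared with plain seawater.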